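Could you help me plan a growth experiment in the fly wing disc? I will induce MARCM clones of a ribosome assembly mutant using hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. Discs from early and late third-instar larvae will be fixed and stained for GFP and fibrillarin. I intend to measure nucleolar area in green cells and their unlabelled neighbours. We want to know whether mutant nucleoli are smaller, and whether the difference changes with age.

First establish whether green means mutant at each age. In fixed, antibody-stained ovaries from one set of actin-Gal4/tub-Gal80 stocks, some follicle cells show apparently leaky GFP from stage 6 onward. The cause is unsettled, and that boundary cannot be translated into a larval age. Your discs may be fine, but any non-mutant green cells would pull your mutant average towards normal. If they appeared only in older discs, you could mistake that for recovery.

1. Raise control larvae lacking only FLP. Keep the same Gal4, UAS-GFP and Gal80 copies, since an extra Gal80 could conceal leak.
2. Give controls and experimental larvae identical heat shocks, rearing temperatures, gentle dissection, staining and imaging.
3. Count green cells in both groups, separately at each age. This tells you whether and when your stocks leak, though not why.
4. Wherever controls stay dark and experimental discs contain clones, measure nucleoli by GFP as planned, alongside wild-type control clones.
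5. Wherever controls contain green cells, use a cross that marks mutant cells by loss of ubiquitin-driven nuclear RFP. That removes the dependence on Gal80, without guaranteeing better accuracy overall.
6. If you switch, guard against damage. In ovaries, pipetting can strip cells of both the marker and other proteins, so treat this as a possibility in discs too. Dissect gently and pipette only after fixation, with 1000 µl tips. Reject patches with condensed DNA and diffuse nuclear signals, question those with residual RFP, and look for a brighter twin spot. Identically handled discs that cannot form clones will help you recognise damage. Weak fibrillarin staining does not confirm genotype.

Use green cells for the ages that pass the FLP-free check. For any other age, use the RFP cross or drop that time point.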